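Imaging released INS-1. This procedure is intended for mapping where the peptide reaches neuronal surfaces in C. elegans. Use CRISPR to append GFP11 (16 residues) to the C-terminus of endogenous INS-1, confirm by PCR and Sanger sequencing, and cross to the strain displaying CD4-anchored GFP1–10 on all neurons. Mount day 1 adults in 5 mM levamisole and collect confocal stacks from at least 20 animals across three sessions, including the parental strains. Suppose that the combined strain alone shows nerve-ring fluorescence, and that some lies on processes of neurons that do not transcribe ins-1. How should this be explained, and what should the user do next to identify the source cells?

Let's ask what else our components do. The CD4 anchor sends GFP1–10 through the secretory pathway, so in neurons making INS-1 the halves could join before release. That could brighten source cells considerably, but it cannot light up a neuron that makes no GFP11. Because nerve-ring processes are tightly packed, we should anchor our assignments on stretches where marked neurites separate.

GFP1–10 also acts as an essentially irreversible trap, so it accumulates peptide and may shorten its range. That limits what brightness means, but peptide must still arrive to be caught. Levamisole could alter neural activity and release, yet complementation and chromophore maturation are slow enough that promptly imaged animals should mostly show earlier capture.

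We therefore read the signal on non-transcribing neurons as tagged INS-1 released by other cells and captured at their surfaces, without implying receptor binding there. To find the sources, we identify candidates with an endogenous ins-1 transcriptional reporter, including non-neuronal cells, then delete a floxed tagged allele in each candidate, early enough to prevent accumulation. Loss of signal on recipient processes identifies a contributor, and expressing INS-1::GFP11 only in that cell tests whether it is sufficient.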